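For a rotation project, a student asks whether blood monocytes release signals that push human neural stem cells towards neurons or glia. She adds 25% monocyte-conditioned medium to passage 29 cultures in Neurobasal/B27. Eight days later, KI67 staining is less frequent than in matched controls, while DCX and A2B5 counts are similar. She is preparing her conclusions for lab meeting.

1. Can she conclude that only proliferation is affected?

No. Neurobasal/B27 can hide differentiation even while KI67 drops.

2. Would changing the medium be enough?

It might not be, because extensive passaging can remove the glial response.

3. What should she do next?

She should retest cells below passage 10 in KnockOut DMEM/F-12 with 2% B27 beside Neurobasal/B27, using one conditioned batch, cell-free controls and a known inducer. The supporting evidence is thin, so this checks her own line. Flat markers become convincing across media where the inducer works.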